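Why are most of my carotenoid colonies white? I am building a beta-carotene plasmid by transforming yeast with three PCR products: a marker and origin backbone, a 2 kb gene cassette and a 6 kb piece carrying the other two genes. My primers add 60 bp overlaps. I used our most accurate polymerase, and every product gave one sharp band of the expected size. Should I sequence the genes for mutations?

Trusting an accurate enzyme and a clean band is usual, but neither guarantees complete ends. Losing an overlap shortens your long piece by an invisible 1%, and yeast can close the plasmid without that piece.

Re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases. Tailed primers would rebuild whatever is missing. Include water and, if available, a correct plasmid as controls. If the plasmid amplifies but a fragment fails, remake that fragment with another polymerase, even a less accurate one, and retest. Evidence is limited, so check that the orange fraction rises.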